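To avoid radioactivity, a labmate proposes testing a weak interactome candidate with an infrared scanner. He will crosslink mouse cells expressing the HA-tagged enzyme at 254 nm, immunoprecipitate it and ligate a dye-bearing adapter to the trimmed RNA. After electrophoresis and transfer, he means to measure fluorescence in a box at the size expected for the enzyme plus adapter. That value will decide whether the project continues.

Scan the whole lane, image HA in the second channel, and evaluate each HA species separately, allowing for the adapter's added mass. Count only RNA signal missing from both untagged and no-UV samples. A single box would miss a sparse, slower form that carries the label when the dominant one has none.

For any labeled extra species, above all a smaller one, compare cells lysed straight into denaturant with lysate left for increasing times. Cleavage after lysis can put most of the label on fragments. If the band grows, try protease inhibitors or move the tag to the other end. If signal matches no HA band, repurify under denaturing conditions.

Is this certain to settle the matter? No. The slower-form pattern has only one radiolabeled protein behind it, with no quantification, and such a band could be an SDS-resistant complex with an RNA-binding partner. Fluorescence also depends on ligation efficiency, so a dark main band may still bind. He should continue the project if an HA species has UV-dependent signal and appears on direct lysis, and make identifying it his next task.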